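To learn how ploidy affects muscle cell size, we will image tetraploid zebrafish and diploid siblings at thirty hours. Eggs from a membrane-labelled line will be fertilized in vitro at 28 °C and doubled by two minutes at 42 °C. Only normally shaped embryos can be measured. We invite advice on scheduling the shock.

Review: The death of tetraploids by about five days is no obstacle, since imaging ends much earlier.

However, your way of creating the condition can also injure the specimen. How reliably such a procedure works need not track how much it hurts, particularly when its target is changing quickly. A schedule chosen for abundant tetraploids could leave you few measurable ones, and tempt you to attribute heat damage to ploidy.

Embryo health follows the stage heated, and cannot be read from doubling efficiency or from which cleavage stalls. The best-tolerated stage, for no known reason, is the roughly two-minute interval between pronuclear fusion and first prophase. Please specify a start at 18 minutes, between the established 13 and 22. As local timing may differ, add a pilot with starts every two minutes from 12 to 24 in several clutches. Keep clean one-cell and two-cell stalls, confirm 100 chromosomes in a sample, and select the time by normal morphology at one day.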